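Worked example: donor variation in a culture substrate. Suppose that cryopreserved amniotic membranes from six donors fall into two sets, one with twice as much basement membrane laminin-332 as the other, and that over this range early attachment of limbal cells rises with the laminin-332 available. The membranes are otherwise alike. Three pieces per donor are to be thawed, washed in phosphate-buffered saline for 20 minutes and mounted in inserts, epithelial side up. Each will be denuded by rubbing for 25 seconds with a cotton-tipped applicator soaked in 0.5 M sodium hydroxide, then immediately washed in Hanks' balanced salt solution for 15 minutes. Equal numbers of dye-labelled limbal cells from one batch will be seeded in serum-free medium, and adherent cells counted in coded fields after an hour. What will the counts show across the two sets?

Amniotic epithelium is a single layer of cells resting on a tough basement membrane. Sodium hydroxide rapidly dissolves cell membranes and cytoplasmic proteins, so the cells loosen and wipe away. The matrix beneath is much more resistant, because its laminins are held in an insoluble network with cross-linked collagens. Once it is exposed, limbal cells grip laminin-332 through integrins α3β1 and α6β4. In serum-free medium over one hour, attachment depends mostly on what that surface already offers, since there are no serum adhesion proteins and little time for cells to divide or lay down their own matrix.

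Could the alkali take off the laminin along with the epithelium? To erase the donor difference, it would have to strip or inactivate most of the laminin, or reduce both sets to the same level. Prolonged soaking could do serious damage, but here a damp applicator is used for 25 seconds, the cells cover the matrix for part of that time, and washing begins immediately. That should leave the basement membrane largely in place. Both sets are also treated identically, so a modest proportional loss would preserve their ranking. If each lost a fifth, for example, levels of 200 and 100 would become 160 and 80.

The counts should therefore be higher on membranes from the donors with more laminin-332. They need not be twice as high, because attachment may rise less than proportionally and other ligands, including type IV collagen, support some adhesion in both sets.

To express the result, average the fields within each piece and then the three pieces within each donor, giving six independent values. Those values will scatter, but the laminin-rich set should have more adherent cells per field on average.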